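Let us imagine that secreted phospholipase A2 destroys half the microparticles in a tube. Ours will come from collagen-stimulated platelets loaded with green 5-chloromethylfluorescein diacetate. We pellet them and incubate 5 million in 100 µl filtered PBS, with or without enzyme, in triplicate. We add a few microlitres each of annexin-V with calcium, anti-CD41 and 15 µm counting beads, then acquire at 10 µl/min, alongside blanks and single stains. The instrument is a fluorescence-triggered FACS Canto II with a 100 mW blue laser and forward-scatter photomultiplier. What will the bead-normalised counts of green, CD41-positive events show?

A particle is counted if it carries enough green label and binds anti-CD41. The dye is attached to internal thiols, so destruction disperses much of it, and remnants that retain CD41 should generally leave the double-positive gate. Annexin binding is not required, so loss or masking of phosphatidylserine on surviving particles will not remove them from the count.

Coincidence could conceal a loss if several particles usually occupied the laser together. Here there are about 50,000 per microlitre, giving at most roughly 8,000 per second. With a detection window of roughly 3–10 microseconds, mean occupancy is only 0.025–0.08. The rate is near the instrument's upper working range, but overlap would merely shift a true 50% to about 51–52%. Fluorescence triggering also keeps unlabelled debris from adding much to the load. A twofold dilution of the control would confirm proportional counting.

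Calcium does more than support annexin binding. It can precipitate with the phosphate in PBS, but such precipitate is not intrinsically green or CD41-positive. It would have to trap many vesicles, and do so unequally between tubes, to alter the ratio much, which is unlikely with a small matched addition and prompt acquisition. Calcium is also the enzyme's cofactor, so the supposed destruction presumes that some is available during digestion, and staining times should be matched.

The 15 µm beads settle at roughly 0.4 mm per minute if made of polystyrene. This matters in a small volume left standing, but mixing immediately before equal, short acquisitions makes the bias small and common to both tubes.

Given that half the microparticles are destroyed, the bead-normalised count of green, CD41-positive events should fall to about half the untreated value, with coincidence understating the loss by only a percentage point or two.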